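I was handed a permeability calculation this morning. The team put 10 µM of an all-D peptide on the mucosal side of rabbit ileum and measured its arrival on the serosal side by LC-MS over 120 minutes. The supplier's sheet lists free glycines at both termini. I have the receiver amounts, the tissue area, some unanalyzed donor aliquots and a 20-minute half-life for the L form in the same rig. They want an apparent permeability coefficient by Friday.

Dividing flux by the nominal 10 µM could make permeability look less than half its real value. I would be assuming a steady donor concentration, yet those glycines have no D configuration. The brush border can trim them even with D-residues next door.

I need the average donor concentration. Doubling the L half-life gives me a working value of 40 minutes, so k = 0.693/40 per minute. The average is C₀ × (1 − e^(−kt))/(kt), about 4.2 µM over this run. With half-lives of 20 and 80 minutes, it would be 2.4 and 6.2 µM.

Then I calculate Papp = intact amount received/(area × time × average donor concentration).

I can't report that on the doubling alone, because support is slim and results vary across labs. I'll have the donor aliquots measured down to 0.1 µM, check that ln(concentration) is linear in time, and take k as the negative slope. I'll also request fragments cut at each end and at both to confirm cleavage. The L form's usual product may no longer be the main one.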